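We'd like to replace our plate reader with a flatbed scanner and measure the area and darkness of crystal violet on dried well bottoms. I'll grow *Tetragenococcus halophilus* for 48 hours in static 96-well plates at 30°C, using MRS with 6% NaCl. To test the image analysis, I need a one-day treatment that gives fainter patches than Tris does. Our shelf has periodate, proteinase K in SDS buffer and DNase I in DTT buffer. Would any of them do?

Use DNase I. Deliver 10 µl per well from a 1 mg/ml stock in 0.1 M Tris with 1 mM DTT, wait 24 hours, then wash, stain and scan at fixed settings. Reference wells need the same Tris plus DTT. Any other reagent likewise needs its whole buffer as the reference, or additive effects will be folded into the comparison.

Periodate and your SDS-containing protease give darker, wider staining in these biofilms, so sound software could appear to be running backwards. A scanner still sees bound dye, which depends on how readily the material stains as well as how much remains. A bigger purple patch alone therefore proves neither additional biofilm nor that the reagent's target is missing.

Is this sure to work? You can rely on DNase I to reduce staining under your culture conditions. You cannot rely on it as a standard for removal, because slowing a still-growing biofilm would also leave a fainter patch. Build your test set from the DNase I and matching buffer images, and label the difference as a reduction in stain.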